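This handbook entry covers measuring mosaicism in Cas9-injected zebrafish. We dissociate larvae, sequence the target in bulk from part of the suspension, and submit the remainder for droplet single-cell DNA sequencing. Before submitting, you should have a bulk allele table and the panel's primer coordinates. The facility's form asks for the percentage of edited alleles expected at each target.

1. Record the bulk edited fraction, E, and the proportion of edited reads missing more than 40 bp, L. Short droplet amplicons can miss many such alleles even when the primers flank them, so copying E onto the form may overpromise.

2. Enter E × (1 − L) for any short, unvalidated amplicon. This step matters most, because it relies only on small indels being seen. If E is 0.90 and L is one third, enter 60%, although true editing remains about 90%.

3. Subtract each common deletion from the amplicon length, and flag anything under about 170 bp, since it may be recovered poorly. A longer amplicon with reads spanning the cut is worth trying, but is an unproven remedy.

4. Compare allele rates and indel sizes from both assays on a trial suspension. A shortage restricted to long deletions points to the assay rather than the fish.

5. Return to E if long deletions are rare or well recovered. The thresholds come from sparse evidence, so your own check takes priority.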